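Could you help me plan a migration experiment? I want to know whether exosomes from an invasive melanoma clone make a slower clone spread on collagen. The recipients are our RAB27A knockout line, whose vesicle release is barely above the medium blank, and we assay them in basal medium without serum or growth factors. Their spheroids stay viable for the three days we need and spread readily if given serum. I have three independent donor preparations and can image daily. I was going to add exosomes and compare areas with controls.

Your direct comparison is the right experiment.

Added exosomes can look inactive when recipients already supply plenty of their own and sit in medium rich in growth factors. That situation calls for lowering secretion with GW4869 and testing whether donor exosomes restore movement. Your recipients, however, release almost no vesicles and receive no growth factors, and their response to serum shows that they have room to move faster. An inhibitor would have little to suppress and could disturb ceramide metabolism for no benefit.

1. Plate spheroids of similar size on collagen in your usual basal medium, with several per condition.
2. Assign them to donor exosomes, plain liposomes, or a mock isolate prepared from cell-free donor medium. Match the buffer volumes, and include serum-treated wells as a positive control.
3. Start with 10 µg/mL of exosomal protein at plating, and repeat at 48 hours. Treat the controls on the same schedule.
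4. Image at plating and daily for three days. Divide each spheroid's migrated area by its area at time zero.
5. Subtract the mean normalised area of the liposome group from that of the exosome group. Repeat on separate days with each preparation, and report the difference with a confidence interval, counting experiments as your replicates.
6. Measure viability and proliferation in parallel, because extra cells can also enlarge the covered area.

If exosomes increase spreading beyond both negative controls, and growth does not explain it, the preparation promotes migration in these recipients. That conclusion applies to the knockout line in basal medium and need not extend to its normally secreting parent. If serum works but the exosome effect is close to zero with a narrow interval, report no detectable activity at this dose and duration.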